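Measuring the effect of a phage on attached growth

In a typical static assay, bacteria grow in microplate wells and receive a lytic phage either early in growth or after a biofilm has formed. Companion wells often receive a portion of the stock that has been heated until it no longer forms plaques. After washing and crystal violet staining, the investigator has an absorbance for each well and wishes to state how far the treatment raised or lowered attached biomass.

The most consequential choice is the baseline, which should be wells given an equal volume of plain medium. Heated stock seems better matched, but it can promote biofilm in its own right. If it raised biomass by a quarter, a live preparation that did nothing would seem to remove a fifth. Real stimulation could disappear, and real removal would be overstated. Because the cause is unknown, one cannot assume that live stock shares the effect and that it cancels.

Begin by seeding wells with 200 µL of culture at an OD600 of 0.15, reserving cell-free blanks. For every strain and addition time, give one group 10 µL of live stock containing about 10^6 PFU (P), another 10 µL of identically diluted heated stock (H), and a third 10 µL of medium (U).

To study formation, dose separate wells at 0, 3, and 6 hours and stain at 24 hours. To study removal, dose 24-hour biofilms and stain at intervals through the following 24 hours, since loss may come late. Always read OD600 before staining.

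Within each independent experiment, subtract the blanks and average each group. Report the live effect, 100 × (P − U)/U, alongside the heated effect, 100 × (H − U)/U.

Next, inspect H/U, the factor by which a heated baseline would divide the fold change. The evidence comes from few systems and is mixed across laboratories, so this ratio needs measuring for each phage and host. The baselines are interchangeable only when it is near one.

Finally, interpret each comparison within its limits. P against H tests whether heating alters the stock's effect, without cleanly isolating infection. P against U describes the entire preparation, and separating particles from debris requires purified phage or phage-free lysate. Heavier staining need not mean that infection failed. Consult OD600, and look microscopically for dead cells and extracellular DNA, which may aid attachment.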